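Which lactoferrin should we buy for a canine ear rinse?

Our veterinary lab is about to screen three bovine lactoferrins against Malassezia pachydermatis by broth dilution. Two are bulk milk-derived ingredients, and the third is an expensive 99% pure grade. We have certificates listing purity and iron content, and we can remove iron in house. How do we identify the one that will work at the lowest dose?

Best answer: Most people would multiply purity by the fraction of vacant iron sites, or simply strip the purest grade. That can pick the loser. Mostly intact lactoferrin may remain 8- to 16-fold less potent than a fragment-rich ingredient despite ending up with less iron. Strongly antifungal fragments are the likely reason.

Start with SDS-PAGE at about 2 and 100 μg per lane, since minor fragments show only when overloaded, and confirm by MALDI-TOF.

Then split each product three ways. Leave one portion alone. Dialyse another against pH 3 citrate and then water, for a day each. Give the third two irons per protein as ferric nitrilotriacetate, and dialyse it. Remeasure protein and iron, and test everything together up to 1,024 μg/ml.

Judge suppliers by their depleted portions, and judge iron by the differences within each product. A bulk ingredient can stay active through dialysis and go inactive with iron, but neither observation rules out fragments.

The expected gap comes from few products, and lipid-supplemented Malassezia media may behave differently, so buy according to your own MICs.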